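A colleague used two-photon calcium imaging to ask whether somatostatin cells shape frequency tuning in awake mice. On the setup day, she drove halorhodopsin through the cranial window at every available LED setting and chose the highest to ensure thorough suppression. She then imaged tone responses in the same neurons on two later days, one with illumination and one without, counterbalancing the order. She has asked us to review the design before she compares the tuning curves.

The setup day matters most, because it preceded both conditions. Awake cortex needs inhibition to keep recurrent excitation stable, and excessive suppression can extinguish sensory responses and leave bursting that does not reverse. Neither counterbalancing nor a separate control day guarantees a normal reference. Matching curves might simply describe the same altered circuit twice.

We cannot assume this happened. The lasting effect has no known threshold, findings with bright light vary among labs, and a high LED setting need not produce strong silencing. She should check any movies taken before setup against later unilluminated ones for event rates, synchronous bursts, and tone responses. Without earlier movies, a null remains unresolved.

For a repeat, she should image unexposed mice first, then give brief pulses without sound, working upward from very low power. She should keep the first level that clearly increases spontaneous activity, ideally confirmed electrically because fluorescence does not scale simply with firing. Repeating the baseline measurements after calibration and after each session will show whether the original state survived.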